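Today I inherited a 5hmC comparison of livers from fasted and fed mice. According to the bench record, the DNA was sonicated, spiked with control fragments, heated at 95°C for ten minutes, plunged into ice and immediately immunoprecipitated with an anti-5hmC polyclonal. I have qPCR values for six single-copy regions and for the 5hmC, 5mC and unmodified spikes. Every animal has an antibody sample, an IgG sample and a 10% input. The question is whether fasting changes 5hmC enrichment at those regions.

Before calculating, I want to be sure that recovery means the same thing in both groups. With intact duplexes it might not. An antibody can favour hmC paired with mC or hmC and nearly overlook hmC paired with C, and a negative 5mC spike would give no warning. The evidence for that is narrow, but for a native pull-down I would check it with matched duplexes.

These samples, however, were melted and snap-cooled before they met the antibody. Single-copy fragments will not appreciably reanneal in the cold, so the partner strand is gone. I can use the standard analysis without any duplex panel.

1. I will check replicate wells, melt curves and primer efficiencies, since the calculation assumes roughly a doubling per cycle.
2. I will adjust each 10% input by subtracting log2(10), or 3.32, from its Ct, after confirming that input and precipitate were eluted and diluted alike.
3. I will calculate percent input as 100 × 2^(adjusted input Ct − IP Ct) for both antibody and IgG tubes.
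4. I will inspect the spikes. The 5hmC fragment should be recovered well and consistently, while the other two should sit near background. A tube that fails this check needs repeating.
5. I will compare each region with its IgG value. Anything indistinguishable from IgG gets reported as having no detectable enrichment.
6. I will compare fasted with fed animals, treating each mouse as one replicate, giving effect sizes with confidence intervals, and correcting for testing six regions.

The report will describe relative regional 5hmC enrichment. It cannot say which cytosine originally faced each hmC, because heating erased that information, but the fasting question does not require it. The data in hand are suitable, and I can start on the spreadsheet.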